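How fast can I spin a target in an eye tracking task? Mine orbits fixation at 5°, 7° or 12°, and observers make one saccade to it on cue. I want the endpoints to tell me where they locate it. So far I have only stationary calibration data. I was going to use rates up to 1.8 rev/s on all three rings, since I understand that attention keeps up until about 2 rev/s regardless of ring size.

Borrowing the attentional limit is the common choice, but saccades deteriorate long before attention does. At 1.8 rev/s on your biggest ring, expect the eyes to travel little more than half the required distance, with much more scatter. This probably reflects how the movement is programmed, so it cannot be taken as where people saw the target.

Base your limit on gain, or saccade amplitude as a fraction of ring radius. Gain appears to depend mainly on linear speed, v = 2πRf, with R in degrees and f in rev/s. A starting approximation is gain = 0.39 + 0.56 exp(−0.010v).

Pick the smallest gain g you could live with, then solve v_max = −100 ln[(g − 0.39)/0.56]. You get about 9°/s for 0.90, 20°/s for 0.85 and 31°/s for 0.80.

Now divide by 2πR. **At 20°/s, your three rings allow about 0.64, 0.45 and 0.26 rev/s.** For identical rates everywhere, stop at 0.26.

Before committing, run a pilot containing still targets and speeds that straddle those values. Erase the target when the saccade begins, to limit adaptation, and don't discard landings for being far from the ring, as those reveal the problem. Fit the curve again with observer random effects and update your limits. Also see whether adding radius improves the fit. The undershoot is dependable, but its exact scaling is not settled.

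Look at individuals too. Check their gains, fit peak velocity = a√amplitude to their still trials, and watch for moving trials that come in slower.

Treat direction as its own outcome. On the 12° ring at these reduced rates, it should match the target's position roughly 80 ms before saccade onset, with a standard deviation near √[6.5² + (360f × 0.087)²] degrees.

Making the target hop in steps won't rescue your faster rates. A stationary goal on the ring largely restores amplitude, but then your endpoints measure that goal.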